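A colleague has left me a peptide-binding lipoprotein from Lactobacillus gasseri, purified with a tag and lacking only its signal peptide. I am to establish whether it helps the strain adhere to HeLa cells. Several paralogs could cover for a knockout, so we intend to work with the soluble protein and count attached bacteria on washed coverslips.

Ordinarily I would add this protein and expect fewer attached bacteria, but it may coat the lactobacilli and anchor them to HeLa cells, multiplying adhesion by ten or more. I will check binding to each partner by cytometry. If both stain, I will cut away the N-terminal region and verify that only HeLa binding survives. That fragment becomes my competitor, with the uncut protein and an irrelevant control in neighboring wells at matched doses. Counts below control with the fragment and above it with the uncut protein would point to bridging and a role in adhesion.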